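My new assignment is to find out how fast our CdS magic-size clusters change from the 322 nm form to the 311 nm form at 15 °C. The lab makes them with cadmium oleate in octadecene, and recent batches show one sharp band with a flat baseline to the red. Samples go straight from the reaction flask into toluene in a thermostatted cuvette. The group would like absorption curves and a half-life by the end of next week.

A rushed half-life would be wrong if it included the minutes when the cuvette was still reaching 15 °C, since temperature itself drives the switch. I'll equilibrate the solvent first.

Does the ligand need changing too? Oleate clusters can partly turn into ordinary quantum dots when they are precipitated and washed. That is why I would start from phenylacetate for a powder destined for structural analysis. But these samples go directly from flask to cuvette and are never purified. Oleate suits solution kinetics, so I'll keep our normal preparation.

1. I'll heat cadmium oleate and elemental sulfur at 4:1, with 30 mmol/kg sulfur in octadecene, to 180 °C for 20 minutes under nitrogen, stopping before dots nucleate.

2. I'll incubate at 60 °C until the 322 nm absorption has finished growing.

3. I'll dilute a small aliquot into toluene already at 15 °C, cap the cuvette, confirm its temperature and start recording. The glassware must be free of rinse alcohol, which can favor the 311 nm isomer.

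4. I'll collect full spectra, closely spaced at first. The half-life could be under an hour or as long as a couple of days, so I'll book the instrument generously.

5. I'll plot the remaining fraction as (A(t) − A(final))/(A(initial) − A(final)), using absorbance at 322 nm, and read off when it reaches one half. I'll quote a first-order rate constant only if the logarithm of that fraction falls linearly with time.

6. I'll repeat with fresh aliquots and report the solvent, dilution and temperature alongside the answer.

Results with these clusters are mixed from lab to lab, so I'll confirm that ours behave as expected in the spectra I am already collecting. The 311 nm band should grow as the 322 nm band fades, with nothing appearing farther to the red. I can start the oleate batch tomorrow.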